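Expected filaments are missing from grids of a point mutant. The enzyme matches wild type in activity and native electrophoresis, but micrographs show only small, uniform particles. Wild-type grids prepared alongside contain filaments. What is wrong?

Probably nothing is wrong technically. The mutation has most likely weakened filament assembly, leaving the enzyme as its free building block. Many enzymes are active without polymerizing, and oligomer bands on a native gel don't establish that long filaments form, so both tests can miss the change. Uniform particles and good wild-type grids also argue against general damage.

First confirm that both samples had the same concentration, buffer and assembly-promoting ligands, since a mismatch is the next likeliest cause. Then compare them by dynamic light scattering under the freezing conditions. If only wild type forms large species, the defect exists in solution. Try two to five times more mutant with saturating ligand, checking that it stays soluble, to see whether assembly is weakened or lost. If both form large species, check by negative stain, as fragile filaments may be breaking during vitrification. A thin carbon support or mild crosslinking can preserve them.

Meanwhile, collect a few hundred movies and run blob picking and 2D classification. Classes matching one repeating unit of the filament would justify a full single-particle dataset, which may show how the contact changed. Also map the residue onto the filament structure and compare melting temperatures. A position at or beside a contact supports an assembly defect, especially with reduced stability, though a destabilized domain alone can also lower the melting temperature.

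Should a second, sequence-verified prep behave the same way, you have a useful mutant for testing what the filament does, starting with allosteric regulation and activity at low substrate concentrations.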